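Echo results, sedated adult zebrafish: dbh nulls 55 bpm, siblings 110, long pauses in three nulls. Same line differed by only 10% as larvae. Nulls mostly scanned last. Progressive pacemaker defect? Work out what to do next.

My best bet is a sedation effect. Routine tricaine (160 mg/L) often kills adult dbh nulls, and scanning them last could have added longer exposure or cooler, oxygen-depleted water. I can't call this a pacemaker defect yet.

1. I'll check the sedative and dose, then plot rate against scan order and time sedated. Slow late siblings would implicate the procedure.
2. After a week's rest, I'll rescan blind with genotypes interleaved, using individual induction, fresh buffered tricaine at 80 mg/L for every fish and aerated gill perfusion at 28°C. Nulls survive brief procedures at that dose, but a full scan is less certain, so I'll try one first.
3. I'll follow rate through washout, starting recovery immediately if pauses appear. Rapid normalization would implicate sedation.
4. If slowing persists, I'll cautiously try another sedative, with ECG to distinguish sinus arrest from AV block. Isoproterenol rescue would favor missing adrenergic drive.

Only persistent sinus pauses would justify an age series measuring intrinsic rate under atropine and propranolol.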